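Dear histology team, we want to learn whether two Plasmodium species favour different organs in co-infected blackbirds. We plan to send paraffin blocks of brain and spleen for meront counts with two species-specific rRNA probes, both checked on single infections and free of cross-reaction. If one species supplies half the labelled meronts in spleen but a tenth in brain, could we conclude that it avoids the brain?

Your percentages would come from adding the outputs of separate detectors. Whenever one detector overlooks some of its targets, the total shrinks and everything else looks more common. An early microRNA counting panel, for unknown reasons, can miss the dominant microRNA of induced neurons, exaggerating the share of all the rest.

Your two probes amount to a very small panel. If one misses meronts in the brain sections, its species will seem to avoid an organ that it occupies. Probes can pass your controls and still undercount in co-infected tissue, possibly because folded rRNA is hard to reach, so that result alone wouldn't establish a preference.

Please order three consecutive sections per organ from every bird, with a genus-wide probe on the middle one. We will count matching areas, express each species as a fraction of the genus count, and list the remainder as unassigned. Claim avoidance only if the contrast survives every way of allotting that remainder.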